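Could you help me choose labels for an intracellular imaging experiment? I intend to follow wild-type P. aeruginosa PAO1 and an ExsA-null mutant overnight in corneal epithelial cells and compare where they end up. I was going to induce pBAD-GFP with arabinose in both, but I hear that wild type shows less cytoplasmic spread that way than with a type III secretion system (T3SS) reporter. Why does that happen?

You heard correctly: fewer PAO1 bacteria show cytoplasmic spread with the induced label. Arabinose plus pBAD-GFP also reduces effector secretion in broth. The leading explanation is that secretion drops inside host cells too, holding back spread. The reporter may add to the gap, since it leaves T3SS-off bacteria out of the count.

Your null mutant remains in vacuoles, so labeling both strains by induction is likely to shrink the contrast you want to measure. Host death will give you no warning, because wild type kills at about the same rate with either label.

Infect at a multiplicity of 10. At 3 hours, switch to medium with 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. Add arabinose to 1% in the mutant's wells alone at 3.5 to 3.75 hours, then image hourly from 4 to 20 hours and score invaded cells.

Keep pBAD-GFP for the mutant, which cannot turn the reporter on. Put the T3SS-promoter GFP reporter in wild type, and present those results as describing T3SS-expressing bacteria.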